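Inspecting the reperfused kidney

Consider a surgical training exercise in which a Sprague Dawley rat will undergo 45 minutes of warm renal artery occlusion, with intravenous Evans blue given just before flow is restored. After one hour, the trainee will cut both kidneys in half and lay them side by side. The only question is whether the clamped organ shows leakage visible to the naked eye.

Color is sufficient for this purpose. The cut face of the injured kidney turns dark blue throughout, whereas a dye-exposed control shows blue vessels in a pale cortex.

Difficulty arises when leak is sought in thin fixed sections by brightfield. Escaped dye goes unseen there, and albumin immunostaining is the default way to locate it. This exercise ends at the bisected organ, where the dye is easy to see. Photograph the halves together under the same light, and judge gross leak from the diffuse blue.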